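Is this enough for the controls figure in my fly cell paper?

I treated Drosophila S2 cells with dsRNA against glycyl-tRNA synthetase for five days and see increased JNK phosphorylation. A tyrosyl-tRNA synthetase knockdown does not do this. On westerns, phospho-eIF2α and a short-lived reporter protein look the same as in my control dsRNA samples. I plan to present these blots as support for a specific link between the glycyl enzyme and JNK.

People usually take steady markers to mean steady translation, but neither band measures how fast protein is made. In human cells, sustained synthetase depletion can eliminate most synthesis while such markers stay flat. That evidence is limited, so check your fly cells directly.

Measure incorporation of [³⁵S]methionine/cysteine on day five for both knockdowns and the control. If there is a deficit, hold control cells at that level for a matching period using cycloheximide and, independently, lactimidomycin. If the phosphorylated fraction of JNK rises there too, slower translation could explain your link.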